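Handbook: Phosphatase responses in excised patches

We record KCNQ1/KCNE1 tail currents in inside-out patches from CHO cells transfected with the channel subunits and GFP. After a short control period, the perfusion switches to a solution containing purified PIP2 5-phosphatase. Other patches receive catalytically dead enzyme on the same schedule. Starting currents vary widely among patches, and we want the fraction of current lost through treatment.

1. Establish when the enzyme first meets the membrane. Baselines can mislead when cells express a recruitable phosphatase such as Pseudojanin, which works even without rapamycin and can nearly silence this channel. Reports of that are mixed, so check uninduced current density against dead controls whenever you use such constructs. Here the enzyme arrives through the perfusion line and cannot have affected the control period. Ordinary normalisation is therefore appropriate.
2. Average the last few tail currents before the switch, at a consistent time after excision. This gives every patch a comparable reference.
3. Measure again after a fixed exposure and calculate fraction remaining = treated current / starting current. Dividing within a patch removes differences in channel number.
4. Repeat the calculation for patches given dead enzyme. These channels run down after excision, so some loss is expected regardless of treatment.
5. Report both groups and calculate enzyme-dependent loss = 1 − (mean active fraction / mean dead fraction). This expresses the effect relative to rundown over the same interval.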